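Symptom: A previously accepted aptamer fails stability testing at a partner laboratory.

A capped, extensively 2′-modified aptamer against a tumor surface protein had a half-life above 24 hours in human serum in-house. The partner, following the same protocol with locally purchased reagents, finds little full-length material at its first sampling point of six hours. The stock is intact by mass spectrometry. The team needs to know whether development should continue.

Likely cause: Human sera can give half-lives more than tenfold apart, so both results may be correct. Even an approved aptamer's oligonucleotide can pass or fail a fixed cutoff this way.

Remedy: Exchange sera and assemble at least three, none heat-inactivated. In each, run the candidate beside a clinically validated aptamer with similar chemistry and matching PEG status. Sample from five minutes onward and compare half-lives within each serum. Provisionally continue if yours holds up at least as well in the most aggressive serum and long enough in milder ones. Retest near ties.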